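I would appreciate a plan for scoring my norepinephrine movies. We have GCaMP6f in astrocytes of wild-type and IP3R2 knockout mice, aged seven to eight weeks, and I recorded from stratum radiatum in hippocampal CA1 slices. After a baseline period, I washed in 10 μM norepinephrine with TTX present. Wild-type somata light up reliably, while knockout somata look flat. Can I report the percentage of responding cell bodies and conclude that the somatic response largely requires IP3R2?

Yes, that analysis fits your experiment. Percentages become misleading when knockout cells keep a reduced response that still crosses threshold. This can happen in the ventral tegmental area, where a low, sustained rise may survive the deletion. The evidence there is limited, and labs differ even over wild-type responses, so each preparation needs its own check. You recorded in CA1, where removing IP3R2 largely silences somata, and your wild types show that the drug and imaging work.

Outline the cell bodies independently of their activity, using SR101 or an 820 nm image if you have one, so that silent cells stay in the denominator. Calculate each cell's mean and standard deviation before the drug. Call it a responder if its fluorescence exceeds that mean by four standard deviations, using the same window after drug arrival for both genotypes.

Work out the percentage for each mouse, compare the groups, and include representative traces. If the scoring confirms what you see, conclude that the somatic norepinephrine response in your CA1 slices largely requires IP3R2.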